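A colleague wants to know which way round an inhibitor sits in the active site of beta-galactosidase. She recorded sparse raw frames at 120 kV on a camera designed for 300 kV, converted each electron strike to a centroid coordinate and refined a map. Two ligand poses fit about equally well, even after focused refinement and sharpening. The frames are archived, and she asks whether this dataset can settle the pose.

The pose depends on fine detail, some of which was degraded during counting. At this voltage many strikes leave a broad footprint whose dim fringe, probably caused by backscattering, shifts the centroid off the point of impact. Sharpening amplifies the resulting noise along with the signal.

She should return to the archive, threshold the gain-corrected frames and group connected pixels. Strikes of up to four pixels keep their centroids. Every larger strike should have its one count divided equally across its footprint, so that eight pixels receive an eighth each. Using the brightest pixel would also improve on the centroid, but by less.

Because this rule is established for only one camera model, she should first compare old and new counts with alignments fixed. Convert each half-map Fourier shell correlation to signal-to-noise with 2FSC/(1 − FSC), and look for a high-frequency gain. She should then rerun everything from motion correction and refit both poses. The improvement will probably be a few tenths of an ångström or less. If both still fit, she should report the orientation as unresolved.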